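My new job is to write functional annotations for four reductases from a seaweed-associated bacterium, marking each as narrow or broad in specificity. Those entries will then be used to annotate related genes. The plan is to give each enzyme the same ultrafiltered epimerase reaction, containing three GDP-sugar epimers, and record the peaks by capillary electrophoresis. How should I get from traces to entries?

I should base every entry on the products that enzyme makes. If I score vanishing peaks, a narrow enzyme could be labelled broad, and its relatives would inherit the mistake. Reducing one epimer can drain the others even after ultrafiltration. That's known with one *Campylobacter jejuni* epimerase under one filtration protocol, and whether my mixture behaves that way is something to check. Surviving epimerase is the leading explanation, but it is untested.

For each enzyme I'll collect a series of traces, the earliest before five minutes are up. A shared reductase-free control will give me the baseline for products, NADPH consumption and free GDP. Each enzyme also gets the starting isomer with no epimerase at any stage, which shows what it makes from that sugar. Additional products in the mixture implicate the remaining epimers collectively. To separate them, I'll try for product configurations and a smaller subset from a brief, more selective epimerase reaction.

I'll write "broad" only where products trace back to several epimers. Where I can't trace them, the entry will read "forms product from the epimer mixture".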